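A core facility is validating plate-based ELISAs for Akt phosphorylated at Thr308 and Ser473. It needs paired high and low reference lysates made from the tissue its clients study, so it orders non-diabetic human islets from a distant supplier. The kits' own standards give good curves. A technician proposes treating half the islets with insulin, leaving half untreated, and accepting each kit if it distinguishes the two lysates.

**1. Why might this plan reject a working kit?**

The two lysates may contain nearly the same amount of phospho-Akt. Human islets frequently become insensitive to insulin and IGF-1 after isolation and transit. Ongoing mTOR/S6K1 feedback on IRS proteins is partly responsible, and because it acts beyond the receptor, additional hormone may achieve little.

**2. How should the high reference be made?**

Ease the feedback during stimulation. Following a night's recovery, expose groups of 150 islets to MSDC-0160, which reduces mTOR activity, together with 100 ng/mL IGF-1 for 90 minutes at 37°C in complete medium. Choose the lowest of 10, 20 and 50 µM that lifts both sites. Rinse cold and lyse in kit-compatible buffer with phosphatase and protease inhibitors.

**3. How can the facility know that the reference really is high?**

It must check independently, since laboratories have had differing results. Immunoblot vehicle, each single agent and the combination. Look for a higher phospho-Akt/total Akt ratio with the combination, lower phospho-S6, and loss of the Akt increase after LY294002 pretreatment. Should ligand alone prove reliable, it will suffice.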